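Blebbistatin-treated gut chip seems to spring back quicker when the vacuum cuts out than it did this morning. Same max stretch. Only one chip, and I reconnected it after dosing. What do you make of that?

My best bet is that reconnecting changed the airflow. Reseating a fitting, relieving a kink or dislodging a droplet could speed recoil without changing maximum stretch. But a drug effect is plausible too. A thick, mature gut epithelium can add enough damping to slow recoil while barely affecting stretch, so loosening its junctions or cytoskeleton could give this pattern. That damping may not show in every chip design, so check it in yours.

I'd check in this order:

1. Confirm that both recordings used the same actual frame rate, location and temperature. Compare the time from 90% to 10% of stretch over about ten cycles, ideally at 100 frames per second or more. If the difference is only a frame or two, or you judged it by eye, there may be nothing to explain.
2. Disconnect and reconnect the chip three to five times, recording after each. If the spread covers this morning's value, handling is enough to explain it. A cleared blockage won't come back, though, so consistent results don't prove a drug effect.
3. Look at any untreated or blank chip recorded earlier on that line. A faster control points to the shared plumbing. Also check the fitting for a small leak, which can speed venting while the controller maintains peak vacuum.
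4. Wash the drug out without touching the vacuum line and record over the next hour or two. Blebbistatin is reversible, so a return to the slower recoil followed by speeding up on redosing would be worth pursuing. PDMS can retain the drug and slow washout.

For a proper test, dose through the fluid inlet with the vacuum connected throughout, using at least three treated chips and three matched DMSO controls. Use red-filtered light, because blue light inactivates blebbistatin and makes it phototoxic. Image the junctions, then trypsinize for about an hour, confirm the cells are gone and remeasure with the same plumbing. If the tissue is responsible, controls should recoil more slowly than this cell-free baseline, with treated chips shifted toward it. If recoil shows nothing, cell shape or junction recoil after laser ablation will report myosin inhibition more sensitively.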